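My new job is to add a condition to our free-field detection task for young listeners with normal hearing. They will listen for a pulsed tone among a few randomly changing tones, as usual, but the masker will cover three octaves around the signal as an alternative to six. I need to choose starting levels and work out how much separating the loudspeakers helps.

Ordinarily I would add the 4 dB that density predicts and reuse the broadband baseline, but that could start tracks below threshold and understate the release. With four 45 dB SPL tones and a ±1/3-octave protected band, the rise averages about 20 dB. Its cause is unknown, and listeners, practice and density may contribute, so I want both ranges interleaved in the same people. I will leave at least 20 dB of room and calculate release as co-located minus separated threshold, using each range's own baseline.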